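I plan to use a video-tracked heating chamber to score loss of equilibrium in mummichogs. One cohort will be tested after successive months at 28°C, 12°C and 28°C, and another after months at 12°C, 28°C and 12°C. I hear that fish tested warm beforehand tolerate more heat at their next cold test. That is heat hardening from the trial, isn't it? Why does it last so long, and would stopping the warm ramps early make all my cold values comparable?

The effect is real, but hardening is only a candidate for its cause. After a cold month, mummichogs first acclimated and tested warm lose equilibrium about 1°C higher than fish tested cold first, and have lower metabolism. Warm results show no detectable gap, so mirrored cohorts will not average it away.

A near-lethal trial could leave lasting protection. It could also be that cold acclimation takes over a month, or that cold starters drawn from winter housing remain in a winter condition. Under either of those accounts, gentler ramps would leave the gap in place, and they would also cost you your warm endpoint.

Since you need both directions, try six to eight weeks after each cooling, with as few preceding warm trials as possible. Put about 15 spare fish through that exact sequence, keep 15 matched fish cold, and film both groups' cold trials on the same days. In the main experiment, retain constant-temperature controls and contrast the sequences at each temperature.

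Adopt the longer schedule if the pilot's confidence interval excludes a gap you would care about. Failing that, test everyone after eight cold weeks and then after four warm ones.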